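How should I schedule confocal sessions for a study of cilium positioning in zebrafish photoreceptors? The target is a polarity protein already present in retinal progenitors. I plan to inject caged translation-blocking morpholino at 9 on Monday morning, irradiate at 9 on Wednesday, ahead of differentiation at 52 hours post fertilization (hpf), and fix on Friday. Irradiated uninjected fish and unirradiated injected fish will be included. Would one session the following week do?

**Best answer:** UV damage is the obvious concern, but your irradiated uninjected fish will reveal it. What the calendar omits is time for an indirect intervention to work. Preventing new copies of a component leaves the existing ones functioning until the cell disposes of them.

Wednesday morning is 48 hpf, just four hours before differentiation. Progenitor protein will probably still be at work, so you could spend your session imaging normal cilia and wrongly dismiss the gene.

Irradiate on Tuesday at about 3 in the afternoon, which is 30 hpf. For polarity proteins in these cells, the necessary lead approaches a full day, and ten hours achieves little or nothing. The evidence covers only a few genes, so book two rounds of imaging. Use the first to compare uncaging at 24, 30, 36 and 42 hpf, checking protein loss at 52 hpf and apical size and layering on Friday. Use the second for cilia, with the latest uncaging time that works and spares the layers.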